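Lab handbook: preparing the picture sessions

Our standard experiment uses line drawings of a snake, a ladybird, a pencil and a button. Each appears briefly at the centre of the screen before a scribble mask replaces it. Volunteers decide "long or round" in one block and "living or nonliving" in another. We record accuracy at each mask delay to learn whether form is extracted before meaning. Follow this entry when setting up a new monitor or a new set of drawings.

1. Run present/absent trials, half blank, across mask delays. Average sorting accuracy cannot establish that the drawings are equally visible.
2. Calculate d′ = z(hits) − z(false alarms), using rates, for each volunteer and drawing. Compare intermediate delays, because extremes conceal differences.
3. Adjust each drawing's contrast and retest until detection matches. If snake and pencil vanish most, seeing nothing suggests "long", inflating only the form score.
4. Use those settings in both blocks, so that the stimuli stay comparable. Recheck detection during testing, because this remedy is unproven.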